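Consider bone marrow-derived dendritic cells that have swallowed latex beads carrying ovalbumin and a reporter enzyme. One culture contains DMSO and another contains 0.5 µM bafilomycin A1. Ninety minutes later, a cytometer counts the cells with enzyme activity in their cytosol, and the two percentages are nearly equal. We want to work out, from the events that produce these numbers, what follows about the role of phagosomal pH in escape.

**Begin with the pump.** Phagosomal pH reflects proton pumping set against leakage, consumption and buffering. If a little pumping survives the inhibitor, the lumen can still acidify mildly.

**Add the trigger.** Escape that needs only mild acidity will then continue, as will escape that ignores pH. Both predict equal percentages, so the observation argues only against a need for strong acidification. Separating the two explanations requires a measurement of acidity and another way to remove it.

**Derive the measurement.** Follow matched, ovalbumin-coated pHrodo beads through the chase, including untreated cells to establish whether they acidify at all. Exclude external beads by antibody staining on ice and read live, chilled cells immediately. Let S be the starting fluorescence, V the vehicle value and D the drug value. The normal rise is V − S and the surviving rise is D − S, giving the residual fraction

R = (D − S)/(V − S).

Thus D can lie far below V while R remains positive. Fluorescence is not linear in pH, so obtaining pH requires ionophores and known buffers.

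**Remove the remainder.** Ammonium chloride supplies a weak base that takes up protons regardless of pump activity. Find the lowest concentration holding R near zero, confirm that it spares the reporter, and maintain it throughout an escape assay alongside vehicle and bafilomycin.

**Allow for counting.** A cell can stay positive with much less cargo, so halving delivery may shift the percentage by just a few points. Establish sensitivity by titrating cargo at constant total protein in one-bead cells.

**Draw the inference.** Escape surviving both drugs with verified neutralisation makes acidification dispensable within that sensitivity. A block by both supports a requirement. A block by base alone, with positive R under bafilomycin, fits a mild trigger, though swelling or altered trafficking could explain it too.

No pH threshold is established and laboratories' findings conflict, so determine R in your own cultures.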